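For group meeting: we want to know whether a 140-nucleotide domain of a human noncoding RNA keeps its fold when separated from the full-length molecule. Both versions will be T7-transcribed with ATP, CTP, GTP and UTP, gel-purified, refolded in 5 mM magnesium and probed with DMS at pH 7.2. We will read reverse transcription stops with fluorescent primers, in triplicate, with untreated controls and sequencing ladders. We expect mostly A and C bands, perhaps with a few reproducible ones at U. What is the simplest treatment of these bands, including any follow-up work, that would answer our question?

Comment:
Our question is comparative, so we need to know whether the same nucleotides are exposed in the isolated domain and in the full-length RNA. DMS methylates the pairing faces of A and C, and those adducts stop reverse transcriptase. That gives us reporters at roughly half the positions, which should be enough to reveal a rearranged helix.

Could the U bands mean something we have to chase? In RNA taken from cells, we might wonder about natural modifications, but ours is made by T7 from four ordinary nucleotides, so none will be present. Stops caused by stable structure or nicks should also appear in the untreated controls and largely subtract out. A remaining DMS-dependent band has an ordinary explanation, because U can be methylated at N3 when deprotonated. At pH 7.2 that reaction is weak, though a favourable local environment can make it reproducible. Identifying its cause would not change our comparison.

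Might those bands instead be misassigned neighbours? Extension stops one nucleotide before the adduct, but our ladders let us establish that offset, and a register error would displace the whole pattern conspicuously. What matters more is that the two molecules give different traces overall. Signal decays along each read, and the primer hides its own binding site, so we can only compare the stretch readable in both. Scaling against reactive bases elsewhere in the long RNA could create an apparent difference.

We will therefore subtract background, correct for decay, and normalise both profiles over the same A and C positions within the domain. We will leave the U bands out of the scoring and do no follow-up on them. Agreement comparable to that between replicates will support a retained fold, while reproducible clusters of changes will mark altered structure or lost contacts with the remaining RNA. We are confident this answers the question for the readable region, at the resolution DMS provides.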